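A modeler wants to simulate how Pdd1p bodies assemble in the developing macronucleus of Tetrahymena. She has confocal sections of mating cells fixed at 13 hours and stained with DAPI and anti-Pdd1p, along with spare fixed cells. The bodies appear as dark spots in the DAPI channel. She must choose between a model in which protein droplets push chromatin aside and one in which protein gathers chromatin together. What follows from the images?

Stain the spare cells with an anti-DNA antibody before choosing either model. The reason follows from how an image forms.

A region's mean intensity is approximately I = B + kec, where B is background, k is an instrument factor, c is DNA concentration, and e is the signal produced per unit of DNA. Subtracting background and dividing body by nucleoplasm cancels k:

R = (I_body − B) / (I_nucleoplasm − B) = (e_body / e_nucleoplasm) × (c_body / c_nucleoplasm).

Thus R equals the concentration ratio only if DNA stains equally well in both places. Pdd1p bodies are dim with DAPI but intense with anti-DNA antibody. Both labels encounter the same DNA, so e must vary for at least one. Fluorescence in situ hybridization (FISH) shows germline-limited DNA collecting in the bodies, which favors concentrated DNA that binds DAPI poorly. No correction factor is established, and since the cause is unknown, another dye could share the bias.

The procedure follows from this.

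1. Combine a sequence-independent antibody against double-stranded DNA with anti-Pdd1p from another host and DAPI.
2. Since access affects e, titrate antibody and permeabilization until contrast stabilizes. Bright rims alone may mean poor penetration.
3. Establish that the signal comes from DNA. It should survive RNase and vanish with DNase or omission of the anti-DNA antibody.
4. Define bodies from discrete Pdd1p foci in single sections, and fill holes in the DAPI nuclear mask.
5. Compute and report R for both labels in identical regions, expecting the antibody above 1 and DAPI below 1.
6. On parallel cells, hybridize a probe for a repeated eliminated element, then immunostain Pdd1p. Overlap establishes presence, but neither total amount nor excision.

That pattern would favor the gathering model. The evidence is qualitative, and the antibody's e depends on accessibility and DNA conformation, so R should not enter the simulation as a concentration.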